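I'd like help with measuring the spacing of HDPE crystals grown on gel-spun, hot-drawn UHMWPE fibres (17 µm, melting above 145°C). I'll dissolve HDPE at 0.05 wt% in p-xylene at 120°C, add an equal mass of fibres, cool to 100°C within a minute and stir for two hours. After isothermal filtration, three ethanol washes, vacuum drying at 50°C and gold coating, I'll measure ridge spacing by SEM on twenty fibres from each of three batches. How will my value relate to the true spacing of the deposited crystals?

The detail to check is the fibres' contact with xylene at 120°C, because solvent lets polyethylene dissolve well below its dry melting point. To spoil the measurement, though, it would have to destroy the oriented surface that templates growth. Highly drawn UHMWPE dissolves much less readily than ordinary HDPE, and within a minute yours is at 100°C, where its crystals are stable. The fibres should survive and acquire HDPE lamellae standing across their axes.

Your value should therefore be a good estimate of the true spacing. Filtering hot removes dissolved HDPE before it can precipitate over the ridges, and drying at 50°C is too mild to reorganise them. Their bases are anchored to a fibre whose length barely changes. A few nanometres of gold widens each ridge without moving its centre.

Measure centre to centre along the top of fibres lying flat, parallel to the axis, where curvature causes no foreshortening. Average within each fibre, then report the mean and standard deviation of the three batch means.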